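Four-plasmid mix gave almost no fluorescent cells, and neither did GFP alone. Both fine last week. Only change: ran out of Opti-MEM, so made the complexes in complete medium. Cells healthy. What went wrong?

Making the complexes in complete medium is almost certainly the cause. Serum proteins interfere with DNA and reagent assembling into complexes, even though most reagents tolerate serum once the complexes have formed. That fits both the failed GFP control and the healthy cells.

You don't need to wait for more Opti-MEM:

- Dilute the DNA and reagent in plain DMEM or another basal medium, without serum or antibiotics.
- Keep last week's amounts, and premix the four plasmids before adding reagent so they are packaged together.
- Incubate for your usual time, typically 10 to 20 minutes at room temperature, then add dropwise to cells in complete medium.

Use freshly plated cells at about 70 to 80% confluence, since the failed wells will probably be overgrown. Include a GFP-only well, and if you want confirmation, add a second with complexes made in complete medium. You should see the difference by the next morning.

If the serum-free well is also dark, try another tube of transfection reagent, particularly if yours was left out or accidentally frozen, and then a fresh GFP plasmid aliquot. If it works but is dimmer than last week, try a couple of reagent-to-DNA ratios or borrow some Opti-MEM. Half a millilitre covers a well or two of a six-well plate.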